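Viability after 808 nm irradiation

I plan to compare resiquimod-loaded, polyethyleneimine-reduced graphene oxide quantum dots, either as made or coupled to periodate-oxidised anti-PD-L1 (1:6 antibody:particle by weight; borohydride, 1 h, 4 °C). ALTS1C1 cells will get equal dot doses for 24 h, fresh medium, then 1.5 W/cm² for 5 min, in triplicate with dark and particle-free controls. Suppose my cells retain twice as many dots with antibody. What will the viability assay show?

Expect lower viability after irradiation with the antibody-coupled dots than with the uncoupled dots, provided the dose is high enough for heating to injure the cells. Laser-only cells should stay close to untreated values, and the dark controls will show any toxicity from the particles themselves.

Changing the medium removes free particles, so heating depends on what the cells have retained. A cell layer absorbs only a small fraction of the beam, which means twice as many dots should generate about twice as much heat under the same illumination.

That assumes coupling leaves the heat produced per dot about the same, so it is worth asking whether it would. To erase your advantage, coupling would have to halve that output, and to rival uptake as the explanation it would have to roughly double it. The antibody absorbs essentially nothing at 808 nm, and a protein coat cannot stop absorbed energy from reaching the surrounding water. It makes up at most about a seventh of the conjugate's mass, and you are matching doses by dots anyway. The periodate is used on the antibody's sugars. Borohydride can reduce graphene oxide and increase its near-infrared absorption, but these dots are already reduced, and an hour at 4 °C is a mild treatment. Any change should be small beside a twofold difference in loading.

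Twice the heat will not translate into exactly twice the killing, because thermal injury rises steeply once cells pass the mid-40s °C. The gap will be widest where the targeted cells cross that range and the others do not, and it will narrow if both stay cool or both overheat. Express each irradiated group relative to its own dark control, which accounts for polyethyleneimine or resiquimod effects without light. Extra light-dependent killing in the antibody group can then reasonably be attributed to its greater retention of dots.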